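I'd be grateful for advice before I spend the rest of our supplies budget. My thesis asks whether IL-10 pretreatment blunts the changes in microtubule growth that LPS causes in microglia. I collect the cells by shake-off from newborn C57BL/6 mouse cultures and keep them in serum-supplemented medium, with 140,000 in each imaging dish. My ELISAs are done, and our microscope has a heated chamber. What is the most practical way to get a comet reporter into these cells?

Use single-stranded AAV-DJ at 5 × 10^4 vector genomes per cell, and make your movies two days afterward. You may hear that microglia demand mRNA, or a purpose-evolved capsid and five to seven days. That generalization fits poorly with newborn mouse cells grown in serum, which this routine capsid transduces readily. Following it could cost you extra money and about three times the wait.

Here is how I would proceed.

1. Request a CBh-driven fusion of eGFP and a plus-tip-binding peptide. The supplier may call the capsid AAV2/DJ. You needn't trim anything to fit a self-complementary vector.
2. Coat your glass with collagen IV, and feed the cells DMEM with 10% FBS and 10 ng/mL CSF-1. Treat the fourth day after plating as your deadline.
3. Work out the volume by dividing total genomes by titer. Your 140,000 cells need 7 × 10^9 genomes, so a tube at 2 × 10^12 per mL means 3.5 µL per dish.
4. Spend three dishes on a pilot, at that dose and threefold up and down, and repeat this whenever the lot changes. The recipe traces to a single lab and results in other hands are mixed, so you need to see it work yourself. Count the green cells, then settle on the least virus that lets you track separate comets through five minutes of imaging. A soft, even glow is ideal.
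5. Run qPCR for Ptgs2, Il1b and Nos2 on untouched cells, vector-only cells and an LPS positive control. I would expect the first two to look alike, although that won't rule out interferon signaling.
6. Challenge transduced cells with 5 µg/mL LPS. Look for more outward growth after roughly an hour and the most tracks at around four hours.
7. Add the IL-10 arm, timing pretreatment so that imaging still falls two days after transduction.

Keep mRNA or a specialized capsid in reserve for a failed pilot, or for later work in tissue or in adult, human or serum-free cultures.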